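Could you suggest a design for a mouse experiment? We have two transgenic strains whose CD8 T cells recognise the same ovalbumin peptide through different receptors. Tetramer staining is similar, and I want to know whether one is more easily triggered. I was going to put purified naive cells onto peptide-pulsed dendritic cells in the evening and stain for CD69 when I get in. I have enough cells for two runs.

Spend the first run finding the right stopping time. By morning, both populations may have reached their CD69 ceiling, even if one got there much more slowly. That can hide a substantial difference in sensitivity.

Harvest at 2, 4, 6 and 20 hours, and pick a point where the stronger population has cleared background but has not levelled off. Expect to start around 4 hours, although that figure has only narrow support in Jurkat cells and primary mouse cells may differ.

In the second run, titrate the peptide in triplicate and stop every well at your chosen time. Include vehicle-treated dendritic cells and T cells of an unrelated specificity. Give both strains plate-bound anti-CD3 for that same short period, because a longer stimulation could disguise generally sluggish cells. Check that surface CD3 is comparable too.

Gate on live CD8 T cells and examine both CD69 brightness and the positive fraction. Provided the anti-CD3 responses agree, divide the dose the weaker population needs by the dose the stronger needs for an equal response. That is your sensitivity gap.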